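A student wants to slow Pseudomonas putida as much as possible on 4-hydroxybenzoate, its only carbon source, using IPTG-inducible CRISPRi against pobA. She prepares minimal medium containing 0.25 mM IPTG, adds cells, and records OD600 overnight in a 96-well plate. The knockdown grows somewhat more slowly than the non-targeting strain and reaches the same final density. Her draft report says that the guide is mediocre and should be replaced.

That verdict could discard a good guide, because it treats one induction schedule as the limit of what the guide can do.

**Question 1. Why might her setup understate the effect?**

Her cells met IPTG before they were growing on the substrate. Waiting until early exponential phase can nearly halve the minimum growth rate at the same dose. One unproven explanation is that knockdown varies among genetically identical cells, so induction during lag lets the least repressed ones dominate.

**Question 2. How should she repeat the experiment?**

1. Wash an uninduced exponential preculture, dilute it to OD600 0.1 in assay medium without IPTG, and dispense 180 µL per well.
2. Include wells induced at inoculation, uninduced wells, and a non-targeting strain to be induced alongside the knockdown.
3. Incubate at 30°C, reading every 15 minutes until ln(OD) starts climbing linearly.
4. Confirm that log2(expected plateau OD / current OD) exceeds three, using blank-corrected plate readings. Existing PobA needs those doublings to dilute, and very stable proteins can need more than six.
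5. Add 20 µL of 2.5 mM IPTG, giving uninduced wells water.
6. Record for at least 24 hours in total, expecting little change for the first couple of hours after dosing.

**Question 3. How should she judge the outcome?**

She should fit ln(blank-corrected OD) against time in short sliding windows and find the lowest slope after induction. Final density and whole-curve fits can both miss the slowdown. She should compare that minimum with the pre-induction rate and with the induced non-targeting strain at similar density, which guards against mistaking substrate exhaustion for repression. Rescue by added glucose would indicate a catabolic block rather than general toxicity.

The benefit of waiting is not established across targets, so her own two schedules must settle it. If neither slows growth adequately, she should try stronger dCas9 expression.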